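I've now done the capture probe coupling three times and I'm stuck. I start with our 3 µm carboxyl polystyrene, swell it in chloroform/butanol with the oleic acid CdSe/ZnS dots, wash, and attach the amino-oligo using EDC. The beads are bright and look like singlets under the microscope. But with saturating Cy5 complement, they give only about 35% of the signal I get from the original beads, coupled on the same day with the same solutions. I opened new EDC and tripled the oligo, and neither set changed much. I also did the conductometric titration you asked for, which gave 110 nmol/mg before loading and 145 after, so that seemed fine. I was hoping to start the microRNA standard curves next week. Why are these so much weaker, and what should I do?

My best bet is that the dots are blocking your coupling sites. Oleate-capped dots tend to collect at the bead surface, probably by binding its carboxyls, which would explain why fresh EDC and extra oligo didn't help. I was wrong to rely on titration: protons reach groups an oligo can't, apparently including the dots' oleate, so the total can rise while capacity falls.

The next candidates are loose oleic acid covering the sites, and swelling itself, which can rearrange the surface. Less likely is a readout problem, such as overcompensation of dot spillover.

I'd work in this order:

1. Compare uncompensated Cy5 medians at identical settings, subtracting each set's own background. If the gap disappears, correct the compensation.
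2. Wash some loaded, uncoupled beads three times in ethanol, twice in 0.05% Tween 20 at pH 8.5, then thoroughly in water. Check brightness.
3. Prepare mock beads, swollen and washed without dots, and a batch with fewer dots.
4. Couple these alongside original, loaded and ethanol-washed beads in 0.1 M MES, pH 4.5, then hybridize. Include no-EDC and noncomplementary Cy5 controls.
5. Measure capacity on uncoupled original and loaded beads. Couple excess N-APPA, a cleavable amine reporter, overnight after EDC/sulfo-NHS activation. Wash, cleave with 4 mM TCEP for 45 minutes, and read the supernatant at 343 nm (ε = 8,000 M⁻¹cm⁻¹). This gives a ceiling for oligo loading.

If the mock beads are fine but washing fails, surface dots are the likely cause, so load as few as your coding allows. If washing restores signal, keep the washes, and precipitate future dots once or twice with ethanol before loading, stopping there because stripping too much ligand dims them. If the mock beads are weak too, reduce the chloroform fraction or swelling time.

Should none of that work, couple streptavidin and use a biotinylated probe, which needs fewer accessible carboxyls, provided you hybridize at moderate temperature. Beads with dots buried before the carboxyls are added may also avoid the loss.

Allow about three days, so next week is still realistic. Your present beads will do for a pilot curve, since lower saturation signal needn't mean a worse detection limit, but save the definitive curves for the final preparation.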